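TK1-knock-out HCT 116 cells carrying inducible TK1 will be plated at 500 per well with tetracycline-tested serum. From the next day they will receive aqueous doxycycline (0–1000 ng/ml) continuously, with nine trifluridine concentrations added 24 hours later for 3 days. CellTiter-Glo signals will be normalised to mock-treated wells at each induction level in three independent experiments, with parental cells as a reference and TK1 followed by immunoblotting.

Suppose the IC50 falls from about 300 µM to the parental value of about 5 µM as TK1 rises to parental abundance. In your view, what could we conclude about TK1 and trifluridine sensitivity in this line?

Trifluridine must be phosphorylated to act. TK1 makes the monophosphate, which inhibits thymidylate synthase and is converted onward to the triphosphate that enters DNA. Inducing TK1 in a knock-out therefore tests this activation step within one genetic background, free of differences between clones.

Doxycycline deserves a moment's thought, since near the top of this range it can affect mitochondrial translation and growth, and CellTiter-Glo reads ATP. However, each curve is normalised to wells with the same doxycycline concentration, which removes its direct effect on the signal. Any modest slowing of growth would tend to blunt an S-phase drug, and would hardly produce a 60-fold sensitisation that tracks TK1 and lands on the parental value.

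You could conclude that TK1 abundance is a major determinant of trifluridine sensitivity in HCT 116 cells over the range tested. Restoring parental amounts is sufficient to bring the IC50 from about 300 µM back to about 5 µM, so the knock-out's resistance is attributable to TK1 loss and is essentially fully reversible.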